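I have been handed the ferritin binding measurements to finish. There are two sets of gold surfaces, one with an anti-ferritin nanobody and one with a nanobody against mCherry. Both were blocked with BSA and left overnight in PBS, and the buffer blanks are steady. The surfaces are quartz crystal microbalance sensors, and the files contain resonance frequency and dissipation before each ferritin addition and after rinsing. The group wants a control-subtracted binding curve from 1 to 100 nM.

My first question is whether I can trust the subtraction. I know of trouble with nanobody-coated gold when it is read by open-circuit potential or used to gate a transistor. There, a BSA-blocked control can change potential after touching proteins that rinse away, and subtraction carries that change into the answer. An overnight soak in dilute lysozyme is a way to suppress it.

These files record frequency, though. The crystal reports material mechanically coupled to its surface, and I am comparing readings in the same buffer before exposure and after rinsing. Protein that has left adds no load, and the gold's potential is not part of my calculation. Protein that sticks nonspecifically will register on the control crystal, which is why we have one. I have no reason to add lysozyme or repeat the preparation, so I will do the ordinary analysis.

1. I will confirm that each crystal had settled before the first addition, with temperature and running buffer unchanged throughout.
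2. I will use the same overtone for all crystals and average a fixed window after each rinse.
3. I will subtract each crystal's starting frequency to obtain its shift, then inspect the individual traces for bubbles or sudden jumps.
4. At each concentration, I will calculate the specific shift as Δf(anti-ferritin) − Δf(anti-mCherry). Binding should make this negative.
5. I will look at dissipation before converting to mass. If the layer behaves rigidly, I can use the Sauerbrey relation, remembering that the result includes coupled water. Otherwise I will report frequency shifts.
6. I will plot the corrected response against concentration and show the spread between replicate crystals.

BSA blocking, PBS storage and control subtraction are suitable for this job, and I can start on the existing files today.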